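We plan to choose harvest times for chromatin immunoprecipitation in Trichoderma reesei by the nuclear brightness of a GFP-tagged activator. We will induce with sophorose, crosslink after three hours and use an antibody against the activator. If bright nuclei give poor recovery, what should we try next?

Your timing rests on a tag, read after hours in which its owner could have been destroyed. A sturdy tag goes on signalling alone, so it exaggerates what is present. In plant roots, for instance, loose mCherry drifts into neighbouring cells and makes them seem to express it.

Here GFP can survive the activator's degradation, and apparently stays inside this fungus's nuclei. Even with dark cytoplasm, you could be harvesting too late and blaming the antibody.

Before changing the precipitation, image hourly and immediately freeze uncrosslinked biomass at each point. Extract cold with protease inhibitors and run an anti-GFP Western blot, about 20 µg per lane, keeping everything down to free GFP at 27 kDa. Harvest when the loading-normalized full-length band is strongest.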